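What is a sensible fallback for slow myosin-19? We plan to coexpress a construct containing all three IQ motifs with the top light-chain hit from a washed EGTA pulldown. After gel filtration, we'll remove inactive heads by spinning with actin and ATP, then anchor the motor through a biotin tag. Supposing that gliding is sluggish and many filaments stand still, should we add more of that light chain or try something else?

Most people would blame dead heads, but your actin spin already deals with those.

Think instead about how the partner gets onto your list: it has to stay attached through repeated changes of buffer. Such handling takes weakly held components first, and afterwards they seem never to have been there. Microscopists meet this in Toxoplasma cysts, where continuous detergent removes a protein from the margin of older cysts and creates the illusion that it has relocated.

For you, the vulnerable margin is the myosin's lever, and the protein probably being rinsed off is calmodulin. Your top hit will be the tenacious regulatory chain, and building the motor with that alone will make it look slower than it is.

An EGTA pulldown can show no calmodulin enrichment even though the functional motor, also in EGTA, seems to carry two calmodulins and one regulatory chain. Run 1 mM calcium and 1 mM EGTA pulldowns side by side against an IQ-free control. Then titrate the chains into gliding assays, individually and combined, covering 0–10 µM calmodulin. A few micromolar calmodulin may raise the speed substantially, while extra regulatory chain may take back part of that gain. If you see this pattern, provide regulatory chain solely by coexpression, add calmodulin during purification, and keep it saturating in calcium-free assay buffers.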